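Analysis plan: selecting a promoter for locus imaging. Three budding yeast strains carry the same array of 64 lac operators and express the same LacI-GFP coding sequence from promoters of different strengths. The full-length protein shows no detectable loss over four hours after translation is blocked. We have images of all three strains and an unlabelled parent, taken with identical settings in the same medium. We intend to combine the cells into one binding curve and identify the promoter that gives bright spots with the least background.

Pooling assumes that equal free concentrations give equal occupancy. That can fail when constructs differ in turnover, because degrading bound protein adds an off-rate and raises the apparent Kd by 1 + kdeg/koff, where kdeg and koff are the degradation and dissociation rate constants. Here all strains make the same stable protein, and the promoters change only its supply. We will therefore pool the cells as intended, with no turnover correction.

1. We will subtract autofluorescence, estimated from the unlabelled parent, so that it is not counted as free protein.
2. For each cell, we will integrate the background-subtracted spot intensity and the intensity of a surrounding nuclear ring.
3. We will plot spot against ring intensity and locate the plateau where spots stop brightening. We will take this to represent N = 128 bound molecules, two per operator.
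4. We will calculate free concentration as C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), expressing the volume in litres.
5. We will fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) to the pooled cells, letting n vary. If all cells are saturated, we will report only an upper bound on Kd,app.
6. We will select the weakest promoter that puts most cells near saturation, since higher expression mainly adds background.

The concentration scale depends on the array being full at the plateau, and incomplete filling would inflate the estimated Kd. Before reporting an absolute value, we will check that the plateau scales with operator number using a second array, and that concentrations agree with tagged proteins of known abundance. The choice of promoter depends only on where each strain lies relative to the plateau, so it can proceed from the images already in hand. We will report the single curve, its fitted parameters and the selected promoter.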